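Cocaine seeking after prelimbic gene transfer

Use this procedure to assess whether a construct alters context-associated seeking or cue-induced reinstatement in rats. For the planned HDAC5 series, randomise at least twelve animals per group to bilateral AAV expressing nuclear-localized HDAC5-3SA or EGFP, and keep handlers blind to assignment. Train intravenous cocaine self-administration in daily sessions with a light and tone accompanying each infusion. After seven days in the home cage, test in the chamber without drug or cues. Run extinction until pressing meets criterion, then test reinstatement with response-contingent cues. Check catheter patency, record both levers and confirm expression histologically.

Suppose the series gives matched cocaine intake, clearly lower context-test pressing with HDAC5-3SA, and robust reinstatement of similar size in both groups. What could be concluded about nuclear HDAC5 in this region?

The straightforward reading is that nuclear HDAC5 in prelimbic cortex reduces context-associated cocaine seeking without detectably changing cue-induced reinstatement. Matched intake argues against a difference in drug exposure, and normal reinstatement argues against a general inability to press.

Extinction does recruit additional circuitry, notably infralimbic cortex, so consider whether it could have hidden an effect on cue-driven seeking. For that to undermine the comparison, extinction would have to erase the cue's influence or make the response independent of prelimbic cortex. Neither is expected. Standard extinction sessions withhold the light and tone, leaving their association with cocaine largely intact, and cue-induced reinstatement after extinction depends strongly on prelimbic activity. Both groups also reach the same criterion, and their robust reinstatement leaves ample room to see a reduction. Extinction is part of what defines the behaviour being measured.

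The selective reading holds. Report that prelimbic HDAC5-3SA suppresses context-associated seeking after seven days of abstinence while sparing cocaine intake and cue-induced reinstatement, and give the group difference and confidence interval for each.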